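With greasy substances, the biggest dose is not always the strongest. Put an oily antibacterial peptide into a well cut in agar, and a small amount may keep the surrounding bacteria at bay while a large amount leaves no clear zone. The cause is unknown. The general warning is that such a material's active range can have an upper end as well as a lower one.

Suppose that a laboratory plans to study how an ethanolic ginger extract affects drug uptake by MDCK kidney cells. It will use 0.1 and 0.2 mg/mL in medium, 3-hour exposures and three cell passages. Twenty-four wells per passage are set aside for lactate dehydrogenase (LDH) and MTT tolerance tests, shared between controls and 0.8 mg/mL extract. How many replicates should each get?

Before counting replicates, consider that all the treated wells hold a poorly soluble mixture at one high concentration. If its effect fades at high loading, repetition only makes a misleading answer more precise. The extract stands where the peptide did, and quiet LDH wells resemble the missing zone. The laboratory could confidently approve doses that damage cells, then misread leakage as altered transport.

On intestinal cells, ethanolic extracts can indeed seem harmless at high doses, possibly because they precipitate, while injuring membranes at doses four to eight times lower. Short-term MTT can miss this. For ginger and kidney cells it remains a suspicion, which the same wells can test.

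Allocate triplicates to vehicle, full lysis and six twofold doses from 0.0125 to 0.4 mg/mL, dropping the unused 0.8 and keeping ethanol constant. Check precipitation separately by measuring cell-free absorbance before and after a brief spin. Then proceed only with doses below the first that exceeds 10% LDH release.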